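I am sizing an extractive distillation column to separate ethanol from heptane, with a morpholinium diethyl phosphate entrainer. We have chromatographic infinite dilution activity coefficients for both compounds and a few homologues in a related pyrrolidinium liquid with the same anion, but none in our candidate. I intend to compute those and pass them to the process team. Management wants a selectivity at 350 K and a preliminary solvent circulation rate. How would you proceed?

Your limiting selectivity is S = γ∞(heptane)/γ∞(ethanol), so biases in either coefficient carry into the design. Running COSMO-RS entirely at BP-TZVPD-FINE could exaggerate heptane's value, and hence S, about tenfold, leaving you short of solvent. BP-TZVP tends to put alkanes too low and alcohols too high, which could make you reject a useful entrainer.

Provisionally, take heptane from BP-SVP-AM1. It costs least and is typically closest for hydrocarbons with this anion, though it remains low. Take ethanol from FINE, whose strengths are alcohols, ketones and ethers.

Other groups have had mixed outcomes, so confirm that pairing on your related liquid first. Calculate its coefficients at all three levels, with ions and solutes prepared consistently within each run. Halve results from separate ions if the software has not. For alkanes and then alcohols, adopt the level giving the least root mean square ln(predicted/measured).

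Now calculate S for your candidate, and repeat the sizing with each coefficient independently doubled and halved. Give management that range of circulation rates. If it straddles economic viability, measure your candidate before committing.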